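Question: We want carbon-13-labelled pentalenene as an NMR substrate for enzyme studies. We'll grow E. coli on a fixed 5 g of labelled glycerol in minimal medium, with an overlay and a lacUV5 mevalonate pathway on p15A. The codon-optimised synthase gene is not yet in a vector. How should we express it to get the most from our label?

Best answer: Your feedstock is finite, and only one reaction turns the pathway's intermediate into something you can collect. If that reaction is undersupplied with catalyst, the route stalls while the cells go on spending carbon elsewhere.

Here, too little synthase would leave FPP waiting, probably throttling mevalonate kinase, while your label becomes biomass and carbon dioxide.

The familiar high-copy trc vector can leave even an optimised synthase limiting. Clone yours alone under T7 on a ColE1-type plasmid, use DH1(DE3) to provide the polymerase, and keep the upstream pathway at its moderate level. This roughly triples pentalenene titre in ordinary batch culture, but check the gain in your medium. Using unlabelled glycerol, compare T7 with trc in the same host at several IPTG levels, sampling at 24, 48 and 72 hours. Commit the label to whichever gives most product per gram of glycerol.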